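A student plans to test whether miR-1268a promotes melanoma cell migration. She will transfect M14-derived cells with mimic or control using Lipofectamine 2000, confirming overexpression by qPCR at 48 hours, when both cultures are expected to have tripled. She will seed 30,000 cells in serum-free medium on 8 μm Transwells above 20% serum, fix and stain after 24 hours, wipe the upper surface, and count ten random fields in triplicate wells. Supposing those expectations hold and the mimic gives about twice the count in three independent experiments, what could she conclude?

Following the cells through, both groups experience the same lipid exposure, detachment and serum withdrawal, then spend 24 hours attaching and crawling towards serum. They are assayed about 48 to 72 hours after transfection, when a mimic is normally still active.

They can also divide during that day, so extra growth could masquerade as migration. However, both cultures tripled in 48 hours, giving the same doubling time of roughly 30 hours. To double the count through growth alone, mimic cells would need an entire extra division within 24 hours, having shown no advantage beforehand. That is implausible. Selective death of controls is also unlikely to explain it, given their equal growth and the serum diffusing up from below.

The qPCR can detect mimic trapped in endosomes, so it may overstate the active dose, but that would not create a difference in cell counts.

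She can reasonably conclude that the miR-1268a mimic promotes migration of these M14-derived cells, roughly doubling the number that cross towards serum under these conditions. Whether endogenous miR-1268a does the same would need an inhibition experiment, and invasion or metastasis would need their own assays.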